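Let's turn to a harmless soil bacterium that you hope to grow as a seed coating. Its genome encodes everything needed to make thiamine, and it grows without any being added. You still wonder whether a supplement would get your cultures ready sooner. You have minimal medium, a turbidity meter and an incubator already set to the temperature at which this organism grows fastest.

If you use only that setting, you may get a misleading no. Making a vitamin can slow cells at one temperature and cause no measurable delay at their optimum. So grow cultures with and without thiamine below, at and above the optimum. Fit the natural log of blank-corrected turbidity against time in exponential phase, and compare ln2/slope within each pair.

For biotin in Staphylococcus aureus, 30°C is the place to look, but don't assume that carries over. Even there, laboratories report mixed findings, so let your own pilot decide.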